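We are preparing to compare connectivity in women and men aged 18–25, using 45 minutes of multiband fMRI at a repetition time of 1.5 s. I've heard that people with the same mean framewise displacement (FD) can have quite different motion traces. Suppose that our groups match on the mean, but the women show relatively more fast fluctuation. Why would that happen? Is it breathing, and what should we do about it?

Breathing may contribute, and so may styles of movement, but neither explanation is proven. Women do tend toward relatively more high-frequency motion, though that difference is small and still tentative. What reproduces in young adults is that spikiness, frequency content and autocorrelation vary separately from magnitude, which explains only about half the variance across FD features.

You can proceed without knowing the cause. Summarize each run by its FD mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Use a maximal overlap wavelet transform for the proportion of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Include the three Hurst estimates from MATLAB's wfbmesti. Average over runs, standardize, and extract about five principal components.

Compare women and men on those scores, and ask whether the scores predict connectivity beyond mean FD, which is not a given. Then publish the sex effect adjusted for mean FD alongside the effect with the components added. If it weakens substantially, describe it as sensitive to motion adjustment.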